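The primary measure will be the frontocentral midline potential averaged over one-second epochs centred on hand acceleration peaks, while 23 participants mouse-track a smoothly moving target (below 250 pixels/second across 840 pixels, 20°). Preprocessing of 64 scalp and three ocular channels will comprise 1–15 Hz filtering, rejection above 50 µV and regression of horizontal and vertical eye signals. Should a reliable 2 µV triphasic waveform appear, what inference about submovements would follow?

Let's start with what the electrode reports: any voltage, from brain or elsewhere, that keeps time with the acceleration peaks. So we imagine that there is no cortical process specific to submovements and ask what would survive averaging.

The eyes are our first candidate. With 840 pixels spanning 20°, the target moves below about 6° per second, which smooth pursuit handles easily. Catch-up saccades should be small and fairly infrequent, although some could coincide with hand corrections. Small ones would pass the 50 µV threshold, but regression should remove most of the voltage from eye rotation, and the filter attenuates the brief muscle spike. Visual responses to saccades would survive, but those are largest occipitally. Eye activity is therefore an unlikely source of a focal frontocentral peak, and we can check by averaging the uncorrected ocular channels on the same events.

Next we consider the shape. Submovements recur several times a second, so each epoch contains neighbours. One deflection per movement, or an ongoing rhythm coupled to the hand, will average into a central lobe with flanks that fade as the timing drifts. High-pass filtering can add flanks too. Three phases therefore need not mean three processing stages, but neither mechanism creates a reliable average from activity unrelated to the hand. That would average towards zero.

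Finally, each acceleration peak comes with a motor command, sensory feedback and a changing visual error. Any of these could contribute microvolts, and this average cannot separate them, although all are activity accompanying submovements.

Given a frontocentral maximum and no matching ocular waveform, we can reasonably infer that submovements are accompanied by phase-locked cortical activity, and 2 µV is a plausible size. Whether that activity generates the corrections, monitors errors or reflects feedback would remain open.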